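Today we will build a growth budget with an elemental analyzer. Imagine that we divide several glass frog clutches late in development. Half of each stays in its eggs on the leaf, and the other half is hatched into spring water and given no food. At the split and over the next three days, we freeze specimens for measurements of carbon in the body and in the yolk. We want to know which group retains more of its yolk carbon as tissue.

A quick budget would credit the yolk with any carbon the swimmers had eaten. Water that looks clean can supply microbes and debris, and within two days tadpoles may have full guts and be passing feces while their siblings are still packed with yolk. Total carbon cannot tell you the source, and combustion destroys the evidence.

So, before you burn anything, put both groups under a dissecting microscope. Photograph each belly, opening it if necessary, and record yolk, foreign matter and feces separately. The unhatched animals show you what a yolk-only gut looks like.

For ages before foreign matter appears, divide tissue carbon gained by yolk carbon lost, clutch by clutch. After that point, even a cleaned gut will not save you, because food may already have become tissue. If food supplied a fifth of the gain, your efficiency would be a quarter too high.

The evidence for such feeding is narrow, and its effect on growth is unmeasured. If your swimmers pull ahead only after they start swallowing, report both yolk use and feeding as possible causes.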